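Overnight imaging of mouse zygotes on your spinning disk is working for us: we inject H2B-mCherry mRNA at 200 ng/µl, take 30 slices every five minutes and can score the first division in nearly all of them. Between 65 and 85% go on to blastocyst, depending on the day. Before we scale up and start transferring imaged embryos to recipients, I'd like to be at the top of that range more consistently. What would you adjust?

I'd lower the mRNA first, since 200 ng/µl is more than you need and excess H2B can impair development.

1. Compare 10, 25 and 50 ng/µl using single-use aliquots, and keep the lowest you can score without raising laser power.
2. Include uninjected and injected incubator controls, plus injected, unilluminated embryos on the stage, to separate batch quality, injection, chamber conditions and light.
3. If stage controls lag, confirm 37°C in the drop, equilibrate medium and oil overnight, check CO₂ and humidity, and use 5% oxygen if available.
4. If only imaged embryos lag, try 20 slices over the same depth, or shorter exposures.

Your rates are already respectable, so once imaged embryos match controls over three sessions, go ahead with a small transfer to check development to term.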